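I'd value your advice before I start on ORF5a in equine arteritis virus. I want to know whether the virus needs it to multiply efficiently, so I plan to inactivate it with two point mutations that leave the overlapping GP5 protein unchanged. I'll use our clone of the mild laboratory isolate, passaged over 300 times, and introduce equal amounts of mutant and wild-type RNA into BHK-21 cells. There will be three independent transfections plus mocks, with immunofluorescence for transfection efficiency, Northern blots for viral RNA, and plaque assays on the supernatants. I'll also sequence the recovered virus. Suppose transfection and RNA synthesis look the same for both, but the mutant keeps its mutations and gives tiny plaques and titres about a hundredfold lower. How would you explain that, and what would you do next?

With transfection and RNA synthesis matched, the defect most likely lies later, in assembly, release or the infectivity of the particles. Tiny plaques fit inefficient spread.

I would consider whether the mutations affect GP5 despite preserving its sequence. Both proteins come from the same subgenomic RNA, so removing the ORF5a start could alter GP5 translation. However, losing an upstream start should leave GP5 unchanged or somewhat higher, which is unlikely to cost a hundredfold in titre. A GP5 and M immunoblot would check this. An accidental mutation elsewhere in the clone is also possible, since repeat transfections would share it, but full sequencing or an independently built clone makes that easy to exclude.

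I would conclude that ORF5a is dispensable for viability but important for efficient multiplication of this isolate in BHK-21 cells. Retention of both mutations argues against revertants explaining the remaining growth. Next, supply ORF5a in trans, since restored yield would tie the defect to the protein. Then compare extracellular genome copies with infectious titre at an early, single-cycle time point. Fewer particles would indicate an assembly or release defect, while similar numbers with lower infectivity would indicate defective particles or entry.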